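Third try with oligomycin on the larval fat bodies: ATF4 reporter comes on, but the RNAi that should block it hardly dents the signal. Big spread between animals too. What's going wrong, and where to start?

My best bet is incomplete knockdown, with uneven staging and drug exposure adding the spread. Start by putting the reporter and driver with a validated ATF4 (crc) RNAi, alongside your RNAi and an irrelevant hairpin, each with vehicle and oligomycin. Measure the target transcript and an endogenous ATF4 target, such as Thor, in dissected fat body.

If your target transcript persists, raise the larvae at 29°C, add UAS-Dicer-2 for a long hairpin, or switch to an independent line. If knockdown is good and only the ATF4 RNAi blocks the signal, your gene may be dispensable or bypassed. For example, PERK and GCN2 can both phosphorylate eIF2α. Before settling on that, try an unrelated mitochondrial inhibitor such as antimycin A. If your RNAi blocks that response, oligomycin may be reaching ATF4 by an extra route that hides your gene's role. Confirm with a mutant, since protein can outlast its transcript.

If neither RNAi works despite good knockdown, suspect an overwhelming dose or ATF4-independent reporter activity. Titrate oligomycin down in threefold steps and use the earliest time giving clear induction. If Thor falls while the reporter stays bright, trust the qPCR, because GFP and dsRed linger.

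For the spread, use four-hour egg collections at fixed density and take feeding third instars of one sex, since starvation and wandering both change fat body signalling. Treating dissected tissue in Schneider's medium avoids variable feeding. Image the same region and count each animal as one replicate.

If it stays noisy, make flip-out RNAi clones, so that neighbouring cells provide a control with identical drug exposure.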